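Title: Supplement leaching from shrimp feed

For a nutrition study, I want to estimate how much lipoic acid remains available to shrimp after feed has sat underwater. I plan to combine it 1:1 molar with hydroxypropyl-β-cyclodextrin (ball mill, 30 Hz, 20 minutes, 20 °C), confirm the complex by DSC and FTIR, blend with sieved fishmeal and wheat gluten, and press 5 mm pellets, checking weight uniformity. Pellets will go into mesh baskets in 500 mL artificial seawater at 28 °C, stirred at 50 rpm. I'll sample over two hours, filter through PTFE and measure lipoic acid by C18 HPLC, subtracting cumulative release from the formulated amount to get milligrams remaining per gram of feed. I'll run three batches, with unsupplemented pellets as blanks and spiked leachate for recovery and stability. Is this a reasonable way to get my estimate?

Your calculation treats everything that does not appear in the water as intact lipoic acid still in the pellet, so it matters where else the compound could go. Adsorption to the filter or degradation in seawater should show up in your spiked leachate, provided it receives the same handling. Fishmeal components could overlap the HPLC peak, but the unsupplemented pellets cover that. Cyclodextrin is unlikely to hide dissolved lipoic acid, because the complex should dissociate on dilution in the mobile phase.

Losses before immersion are more troubling. Lipoic acid contains a strained disulfide ring that readily opens and polymerises with heat, light or mechanical stress. It melts at only about 60 °C, and a nominal milling temperature of 20 °C does not exclude much hotter impact sites during 20 minutes at 30 Hz. Cyclodextrin may protect molecules once they are included, but they begin the milling unprotected. After blending and wetting, exchange with protein thiols in gluten and fishmeal could bind a further fraction.

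Your checks could all look satisfactory despite this. The melting peak would disappear from DSC whether the crystals became complexed, amorphous or polymerised, and FTIR is poor at distinguishing ring disulfides from chain disulfides. Pellet weight says nothing about chemical content, and spikes added to leachate never pass through the mill. Poorly soluble polymer would stay in the pellet or on the filter, so you would see little release and report excellent retention, even if much of the original supplement had been converted.

I would make one change: measure the remaining lipoic acid directly instead of subtracting from the formulated amount. Extract unsoaked and soaked pellets from each batch and assay the monomer by HPLC, using a recovery-checked extraction without reducing agents, which could break down polymer and obscure the loss. I cannot predict how much will convert, but I am confident that the present design could miss it, with a real risk of overestimating what the shrimp receive.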